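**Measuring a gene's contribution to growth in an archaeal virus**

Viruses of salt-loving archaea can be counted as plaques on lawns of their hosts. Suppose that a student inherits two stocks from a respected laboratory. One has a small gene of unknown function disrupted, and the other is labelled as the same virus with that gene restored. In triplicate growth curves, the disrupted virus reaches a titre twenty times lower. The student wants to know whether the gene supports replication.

Most people would first amplify the gene from both stocks and then repeat the curves. Neither action tests whether the remaining genomes match. Isolating a plaque fixes whatever variants its founder carried, and propagation adds others. Two stocks with the correct alleles can thus differ by a dozen or more protein-altering mutations, whose effects are perfectly repeatable. How often this happens is poorly known, so each pair needs its own check.

Sequence the entire genome of each working stock, including the parent if available. Map all reads to one reference, confirm the disruption's boundaries, and list each variant with its coding effect and the fraction of reads supporting it. A true repaired virus shares essentially all the mutant's near-fixed variants outside the repair.

If the disruption alone separates them, it explains the defect, although it might act through a neighbouring gene. Extra differences weaken that conclusion without disproving it. In that event, reconstruct both viruses from one clone, sequence them again and repeat the curves before assigning the gene a role.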